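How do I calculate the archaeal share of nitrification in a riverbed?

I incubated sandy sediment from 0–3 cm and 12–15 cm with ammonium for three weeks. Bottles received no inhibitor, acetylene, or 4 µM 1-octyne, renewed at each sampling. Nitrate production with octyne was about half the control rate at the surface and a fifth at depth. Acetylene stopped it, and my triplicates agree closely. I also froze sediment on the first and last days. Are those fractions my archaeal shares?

They are only upper bounds. Even renewed octyne can leave sediment ammonia-oxidizing bacteria active, sometimes at half their usual rate. Without growth, and with archaea unaffected, your ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. Weaker inhibition at the surface could produce your entire depth pattern. Neither tight triplicates nor the acetylene result tests this.

Use your frozen sediment to quantify bacterial and archaeal amoA by qPCR in every treatment. If bacterial copies rose under octyne while nitrate accumulated, inhibition was incomplete, assuming these bacteria grow only by oxidizing ammonia.

In that case, fit a two-group Monod growth model to nitrate and gene counts from all treatments together, separately for each depth. Multiply the bacterial rate by f, fixed at one in controls and zero with acetylene, and estimated under octyne. Integrate each group's uninhibited rate to get its share.

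Until then, report "octyne-resistant nitrification" and say that it may include bacteria.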